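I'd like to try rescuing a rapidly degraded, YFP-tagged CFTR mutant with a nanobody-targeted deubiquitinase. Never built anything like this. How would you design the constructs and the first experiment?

I'd fuse the GFP nanobody vhhGFP4, which also binds YFP, to the OTUD1 catalytic domain. This follows the enDUB design from the Colecraft lab, so copy their domain boundaries or request the plasmids. OTUD1 prefers K63 chains, so also build a version with the broadly active USP21 catalytic domain, which may better counter proteasomal degradation.

Use a CMV vector with the nanobody first, a flexible linker of 10 to 15 residues, then the DUB. Add mCherry after a P2A or IRES to mark transfected cells, since the nanobody doesn't bind it. The YFP must face the cytosol, as it does at either CFTR terminus, and an N-terminal tag leaves the PDZ-binding tail free.

For the first experiment, transfect HEK293 cells in 12-well plates with about 500 ng of mutant CFTR and 50, 150 or 500 ng of fusion, equalising DNA with empty vector. Include these controls:

- Mutant and wild-type CFTR alone define your baseline and target.
- Nanobody alone reveals some binding effects, including altered YFP brightness.
- A catalytically dead fusion tests dependence on deubiquitination, since a tightly bound DUB can stabilise its target without catalysis, even when nanobody alone does little.
- Unfused DUB tests whether targeting matters.

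Run each with and without correctors, such as 3 µM each of elexacaftor and tezacaftor for the final 24 hours. Protein spared from degradation may still be stuck in the ER, so the combination is your likeliest success.

At 48 hours, measure YFP in mCherry-positive cells by flow cytometry and blot for CFTR. Warm samples at 37 °C for 15 minutes, because boiling aggregates CFTR. More mature band C (about 170 to 180 kDa) indicates trafficking rescue, whereas more band B alone (about 150 kDa) suggests ER accumulation. YFP adds 27 kDa to each.

If band C rises, confirm surface expression and forskolin-stimulated channel activity. If it doesn't, try 24 hours at 27 °C and check CFTR ubiquitination by pulldown before redesigning. If the dead fusion rescues as well as the active one, try weakening the nanobody with R35Q so that binding alone protects less. That fix may not carry over from soluble reporters to CFTR, so compare active and dead again.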